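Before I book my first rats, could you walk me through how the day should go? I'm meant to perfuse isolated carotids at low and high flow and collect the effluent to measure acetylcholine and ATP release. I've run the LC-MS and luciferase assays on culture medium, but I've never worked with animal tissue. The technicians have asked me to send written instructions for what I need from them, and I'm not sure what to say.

Agree the killing method first. Damaged carotids leak ATP and lose endothelial function, and some pentobarbital formulations, such as Pentoject, can silence the flow response despite washing, possibly by blocking the acetylcholine release you want to measure. Subject to your approved protocol, send this:

"Please kill one rat at a time by a rising concentration of CO2, once I am present and ready. Please do not substitute pentobarbital. Do not use cervical dislocation or decapitation, even for confirmation, as I need intact carotids. Confirm death by cutting the femoral vessels, and record the method, any drugs, time, sex and weight."

If pentobarbital is unavoidable, record the brand and batch, and first compare flow responses against CO2 in a few rats.

Beforehand, warm and debubble the rig, label tubes and chill some Krebs solution. Open the neck along the midline and remove both common carotids within about 15 minutes, holding only their ends and separating off the vagus. Gently flush out the blood, which contains ATP and cholinesterases. Cannulate, restore the original length, check for leaks and equilibrate in gassed Krebs at 37°C for 45 minutes. Never let air through.

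Collect a baseline, then timed fractions at perhaps 0.5 and 5 ml/min, holding pressure constant and alternating the order between vessels. Split samples on ice, assay ATP promptly and freeze the acetylcholine portion. You may need a cholinesterase inhibitor such as neostigmine in the perfusate. Include rig-only blanks and standards in Krebs, and report release per minute, since high flow dilutes it.

Book one or two practice rats with an experienced dissector, and leave any acetylcholine viability test until sampling is finished. Passing it does not show that the vessel responds to flow.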